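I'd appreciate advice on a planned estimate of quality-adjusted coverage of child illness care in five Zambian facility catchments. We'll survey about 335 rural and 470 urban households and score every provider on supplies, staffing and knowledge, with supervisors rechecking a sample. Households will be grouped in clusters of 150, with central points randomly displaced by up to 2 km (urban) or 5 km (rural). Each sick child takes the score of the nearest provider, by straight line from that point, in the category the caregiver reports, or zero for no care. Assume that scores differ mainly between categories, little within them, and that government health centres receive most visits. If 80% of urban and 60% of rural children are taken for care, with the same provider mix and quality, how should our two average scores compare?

Nearest-provider linking works best when home locations are accurate and families use the closest facility. Neither is assured here. Clustering and displacement by up to 2 or 5 km will link some children to the wrong provider, both in town, where providers are close together, and in the countryside, where the displacement is larger.

The score, however, depends on that link only weakly. Matching stays within the reported category, so an error usually swaps one government health centre for another with nearly the same score. Children receiving no care score zero wherever they are placed. To erase the expected gap, mislinking would have to raise rural provider scores by a third relative to urban ones, which is implausible with little variation within categories. Having only a few cluster points matters little for the same reason.

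Each average is therefore the proportion seeking care multiplied by the common mean provider score, Q. The urban average should be about 0.8Q and the rural average about 0.6Q, making the urban figure about a third higher. If Q were 70 out of 100, they would be 56 and 42. Under these assumptions, the gap reflects care-seeking, and the planned method should recover it.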